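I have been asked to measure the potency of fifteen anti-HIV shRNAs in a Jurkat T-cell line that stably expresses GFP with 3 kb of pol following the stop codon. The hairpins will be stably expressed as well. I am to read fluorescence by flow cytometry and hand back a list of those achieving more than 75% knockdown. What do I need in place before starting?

That 3 kb insert is what catches my eye. In transiently transfected HEK293 cells, most anti-Pol hairpins lose apparent knockdown on inserts this long compared with short fragments, averaging some 15 percentage points. I don't know that stable T cells behave likewise, but if they do, my list would omit good hairpins. A small check should come before rebuilding everything.

I will pick three to five neighbouring hairpins of middling activity, preferably far from GFP, and clone one 500 bp fragment covering them directly after the GFP stop codon. The comparison has to be in Jurkat cells, with both reporters stably expressed in matched populations. I will run them side by side three times, with empty-vector, non-targeting and untargeted red controls.

If the short version improves knockdown by more than the replicates vary, I will split the remaining target regions into 425–650 bp reporters and score each hairpin on its own fragment. Otherwise I will keep the existing line. Either way, finalists go to the native transcript, and if I keep the line, so do weak or inconsistent hairpins before I drop any.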